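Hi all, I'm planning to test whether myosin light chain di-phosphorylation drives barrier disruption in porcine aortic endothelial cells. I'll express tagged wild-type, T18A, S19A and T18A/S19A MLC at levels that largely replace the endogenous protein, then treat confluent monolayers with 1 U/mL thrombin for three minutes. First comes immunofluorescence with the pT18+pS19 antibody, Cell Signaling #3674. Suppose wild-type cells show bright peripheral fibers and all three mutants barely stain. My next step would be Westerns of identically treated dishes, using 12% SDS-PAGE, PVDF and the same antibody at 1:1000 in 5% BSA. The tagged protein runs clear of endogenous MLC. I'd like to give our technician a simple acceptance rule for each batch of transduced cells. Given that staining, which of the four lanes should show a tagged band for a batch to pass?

The obvious rule is a tagged band in wild type only, since none of the mutants can carry both phosphates and the staining seems to confirm that the antibody needs both. But this rule will discard batches, so I need to know whether good cells could break it.

Endogenous MLC could still be phosphorylated, but it runs clear of the tagged protein, so that won't confuse the scoring. Three minutes of thrombin is evidently enough to give signal in wild type. Poor expression could explain dim mutants, though, and a blank phospho lane would let a failed transduction pass.

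Does the staining establish specificity on a blot? In fixed cells the antibody meets MLC bound to myosin, whereas on PVDF it meets denatured protein concentrated in a band, under different binding conditions. T18A can still be phosphorylated on S19, and S19A can potentially be phosphorylated on T18. Each may therefore offer part of the epitope, and recognition too weak to light up fibers could still produce a band. I can't say that it will, but the staining doesn't exclude it, and demanding blank single mutant lanes risks rejecting every correctly made batch. The double mutant has neither site, so it is a sound negative in either format.

I'd tell the technician to pass a batch when the tagged band is clear in wild type and absent or at background in T18A/S19A, and to record the T18A and S19A lanes without letting a band there fail it. I'd also require a reprobe for the tag showing comparable expression in all four lanes. I'm confident in that rule, because it holds whichever way the single mutants blot.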